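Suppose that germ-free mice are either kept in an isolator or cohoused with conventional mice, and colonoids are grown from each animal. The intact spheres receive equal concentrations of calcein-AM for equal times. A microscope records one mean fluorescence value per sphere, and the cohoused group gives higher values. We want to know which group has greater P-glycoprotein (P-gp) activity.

Let nonfluorescent calcein-AM enter cells at rate J. It is hydrolyzed, pumped out or lost passively, with rate constants h, p and d. Its steady amount is J/(h + p + d), so fluorescence accumulates at Jh/(h + p + d).

Colonization can strongly induce carboxylesterases together with P-gp. Imagine that all three constants start at 1, then h becomes 6 and p becomes 2. The converted fraction climbs from 1/3 to 2/3, so brightness doubles although pumping doubled. Apical-in spheres also enclose what they export. Brightness therefore cannot rank the groups.

Complete inhibition multiplies the signal by 1 + p/(h + d), which still depends on h unless h is much smaller than d. This model is unvalidated in colonoids, but lysate hydrolysis rates can show whether esterase activity differs.

It follows that we must eliminate both activation and enclosure. Measure digoxin crossing intact, polarized monolayers on inserts, taking permeability as linear transport rate/(area × initial donor concentration). Divide basolateral-to-apical permeability by its reverse, repeat with tariquidar, and compare the inhibitor-sensitive efflux using one value per animal.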